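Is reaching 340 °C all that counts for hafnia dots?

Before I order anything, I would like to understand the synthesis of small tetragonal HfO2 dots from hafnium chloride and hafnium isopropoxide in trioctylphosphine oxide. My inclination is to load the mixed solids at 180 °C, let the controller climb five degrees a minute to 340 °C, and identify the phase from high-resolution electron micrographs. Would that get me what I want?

Best answer: No, that climb gives monoclinic rods in this solvent. Get the degassed solvent to 340 °C first, then add the premixed solids with hard stirring and argon flowing outward. Do it in a hood behind a shield, because the fumes are corrosive and flammable. You will get dots around 4 nm wide that diffract as tetragonal, with cubic difficult to rule out. Change your analysis too. The beam used for high-resolution imaging can make dots monoclinic, so keep the dose down and let powder X-ray diffraction identify the phase.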